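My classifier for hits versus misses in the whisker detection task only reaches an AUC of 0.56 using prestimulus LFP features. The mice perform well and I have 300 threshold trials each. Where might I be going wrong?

You may be doing nothing wrong. Prestimulus LFP often predicts detection only weakly in well-engaged mice. With 300 balanced trials, the 95% interval on AUC is roughly ±0.07, so consistency across mice matters more than any single value.

I'd check these possibilities in order:

1. Your misses may mix different states. Both drowsy and actively whisking mice can miss, which defeats a linear classifier. Plot hit rate against quintiles of low-frequency power, and add a quadratic term or split by whisking if it bends.
2. The window may be too long. Compare the last 200 ms with the last second, and add voltage just before onset, filtered causally.
3. The model may be overfitting, which shows as training AUC far above test AUC. Use ridge logistic regression on five to ten features, z-scored within session.
4. The band may be too narrow, if you use the usual 1 to 5 Hz over 1 to 50 Hz ratio. Quiet and active waking differ up to about 20 Hz, so cross-validate the numerator's upper limit from 5 to 40 Hz within training trials. The benefit is less certain for detection than for evoked response size.
5. Some hits may be guesses, especially if catch trials show many false alarms. Exclude trials with prestimulus licking or implausibly fast reactions.

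As a quick positive control, run the same pipeline on the poststimulus LFP before the first lick. If that also fails, check trial alignment and labels.

Then test whether LFP adds anything to a model using trial number, previous outcome and, if available, pupil size, holding out contiguous blocks and comparing against circularly shifted labels. If it stays near 0.56 across mice, report it as a small effect.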